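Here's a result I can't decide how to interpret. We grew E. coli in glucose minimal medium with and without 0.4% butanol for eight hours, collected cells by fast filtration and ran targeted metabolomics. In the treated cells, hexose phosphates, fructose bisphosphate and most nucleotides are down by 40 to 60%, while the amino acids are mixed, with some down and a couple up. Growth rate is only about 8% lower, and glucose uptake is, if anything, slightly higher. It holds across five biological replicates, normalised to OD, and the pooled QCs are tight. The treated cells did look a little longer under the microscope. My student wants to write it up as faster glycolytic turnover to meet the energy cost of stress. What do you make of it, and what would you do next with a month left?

I'd suspect a sampling or normalisation effect first, and I wouldn't claim faster turnover yet. Butanol makes membranes leakier, so treated cells may lose more metabolites during filtration and any wash. Tight QCs and consistent replicates can't exclude that bias. Your student could be right, but pool sizes don't measure flux, and the uptake rate presumably depends on OD too.

I'd spend the month this way:

1. Test leakage in week one. From the same cultures, extract unwashed filters, washed filters and directly quenched whole broth, and analyse the filtrate and wash. Include control cells given butanol just before filtering. If whole-broth totals match and the missing compounds appear outside the cells, you have leakage. Drop the wash or use a brief rinse with warm medium containing glucose.
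2. Check the denominator alongside. Elongation changes light scattering, so measure protein or dry weight per OD, plus cell dimensions. This is unlikely to explain a halving alone, and it can't change ratios between metabolites, but it could erase the uptake difference.
3. Reanalyse the existing data for energy charge, which is independent of OD. A value around 0.85 to 0.9 in both groups argues against severe energy shortage, though not against increased demand. Spike labelled standards into both extract types to check for unequal ion suppression.
4. In weeks two and three, repeat with the corrected sampling and measure glucose, acetate and biomass at four or five times, adding oxygen uptake if available. Harvest at matched OD in exponential growth, and limit butanol evaporation. Higher uptake per gram with lower biomass yield would support an energy cost.

Keep the last week for writing. I'd only attempt carbon-13 kinetics if they're already routine, since glycolytic pools label within seconds. If the decreases survive these checks, you can report smaller pools at maintained glucose uptake, consistent with faster turnover. Attributing that to energy demand needs the yield or respiration data.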